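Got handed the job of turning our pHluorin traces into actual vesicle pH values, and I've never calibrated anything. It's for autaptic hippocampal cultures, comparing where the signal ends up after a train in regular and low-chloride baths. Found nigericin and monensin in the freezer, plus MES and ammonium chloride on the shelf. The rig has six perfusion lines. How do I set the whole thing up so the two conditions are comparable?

Choose your baths first, since matching HEPES isn't enough. In low chloride, trapped buffer can leave glutamatergic vesicles incompletely acidified, particularly with gluconate and 20 to 25 mM HEPES. Use non-buffering methanesulfonate, and attribute an endpoint difference to chloride only if it holds at both 5 and 25 mM HEPES in separate runs.

Calibrate each coverslip, and subtract surface fluorescence, which otherwise mimics alkaline vesicles.

- Give each bath three lines: plain, pH 5.5 MES, and 50 mM ammonium at pH 7.4, replacing sodium. For low chloride, use 25 mM ammonium sulfate. Match free calcium and osmolality.
- Apply acid before the train and at a fixed time afterwards, once the slower low-chloride trace has levelled, to isolate internal signal. Alternate bath order, finishing with ammonium for total fluorescence.
- On sister coverslips, run six standards from pH 5.5 to 8 in roughly 130 mM potassium saline with 10 µM each of nigericin and monensin, using MES below pH 7 and HEPES otherwise.
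- Fit a sigmoid (expect a pKa near 7.1), normalising everything to pH 7.4.

The result averages all internal vesicles, including unreleased ones. Ionophores stick to tubing, so calibrate last and replace it afterwards.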